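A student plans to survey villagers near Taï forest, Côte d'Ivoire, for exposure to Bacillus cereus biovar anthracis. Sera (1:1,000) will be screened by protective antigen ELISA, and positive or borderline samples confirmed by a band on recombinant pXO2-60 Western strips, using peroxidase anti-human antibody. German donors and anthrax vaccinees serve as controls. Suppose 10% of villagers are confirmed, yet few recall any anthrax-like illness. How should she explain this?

Antibodies record an encounter with an antigen, which need not have caused recognisable disease. Bcbva kills wildlife in Taï forest, so hunting, butchering, bushmeat and contaminated soil offer plausible routes of contact. Protective antigen alone cannot distinguish it from classical Bacillus anthracis, which is why the more discriminating pXO2-60 strip is useful.

The main alternative is cross-reaction. Villagers meet bacteria and parasites that German donors do not, so clean German controls cannot fully establish local specificity. To explain most of the 10%, however, unrelated antibodies would have to recognise both protective antigen and a second, unrelated protein at its expected position, in the same people, at a 1:1,000 dilution. Even if each test falsely flagged 10% independently, only about 1% would pass both. Broadly reactive sera could raise that overlap, and borderline samples deserve the most caution, but ordinary environmental bacilli generally lack these plasmid-encoded antigens. Cross-reaction could therefore contribute a few positives, but is unlikely to produce most of them.

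The illness histories are the weaker measurement. A skin sore or bout of fever and diarrhoea years earlier is easily forgotten or attributed to something else, and anyone who died is absent from the survey. These effects could readily hide some real disease, although they would not undermine the evidence of exposure.

She should interpret the result as probable Bcbva exposure in roughly one in ten sampled villagers, mostly subclinical, mild or unrecognised among those surviving. Small doses through the skin or gut could plausibly prompt antibodies without severe anthrax. The result does not date the exposure, demonstrate protection or show that Bcbva is harmless to people. Comparing positivity with carcass and bushmeat contact, and with sera from Ivorians living outside the affected area, would help identify the route and refine the estimate.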